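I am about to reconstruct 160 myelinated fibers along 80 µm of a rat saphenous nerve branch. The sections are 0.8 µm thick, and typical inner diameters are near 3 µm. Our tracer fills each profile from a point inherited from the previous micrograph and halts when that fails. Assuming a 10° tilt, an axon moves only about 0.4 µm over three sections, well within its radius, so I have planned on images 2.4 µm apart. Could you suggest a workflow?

Change the spacing to 0.8 µm. Your calculation describes a straight, regular tube in perfectly aligned images. Real axons wander and change shape, and below about 4 µm there is little room for the seed to miss. Tripling the spacing can more than quadruple failures per step, leaving nearly half again as many corrections overall.

1. Confirm sizes from inner areas on one section, using d = 2√(area/π).
2. Image every section in grayscale, aiming for ten pixels across an axon.
3. Before dropping any images, trace a short stretch at full, half and one-third sampling. Use identical axons, including the smallest in their true proportion. The evidence for the penalty is narrow, and your program may differ.
4. Compare total stops over that stretch. For the full series, budget 160 axons × about 100 images × the stop rate measured at 0.8 µm.
5. Propagate the seeds, circling unfillable interiors by hand.
6. Review the traces for jumps, sudden area changes and detours into gaps between sheaths, since these may never trigger a halt.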